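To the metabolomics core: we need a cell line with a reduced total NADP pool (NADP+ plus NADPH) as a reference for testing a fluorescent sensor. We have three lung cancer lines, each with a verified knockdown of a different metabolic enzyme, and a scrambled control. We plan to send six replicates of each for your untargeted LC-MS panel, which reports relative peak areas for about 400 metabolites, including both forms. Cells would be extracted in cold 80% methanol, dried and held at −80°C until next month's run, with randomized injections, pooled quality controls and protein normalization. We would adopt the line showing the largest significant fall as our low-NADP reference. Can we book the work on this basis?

You need to know that the sum of two molecules is lower, so let's follow both through to the number we would send you. Six replicates should reveal a sizeable change, randomization and pooled controls deal with instrument drift, and protein normalization is reasonable for related cultures. I don't see the trouble there.

Could we simply add the two peaks? NADP+ and NADPH give different signals per molecule, and relative areas don't tell us the conversion. A knockdown that shifts the balance towards the form with the weaker signal would lower the summed area without lowering the pool. If both peaks fell together, that would be more persuasive, but nothing guarantees that pattern.

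Then there is what reaches the instrument. From its known chemistry, NADPH is fragile, and extraction, drying and reconstitution can oxidize or degrade it. Cold methanol may also leave some enzyme activity briefly intact. Clean oxidation to NADP+ would preserve the true total, though it would still alter the summed areas. Degradation to other products would remove material altogether.

Might those losses cancel against the scrambled control? They would if every line began with the same reduced fraction, but metabolic knockdowns are quite likely to change that fraction. A line holding more of its pool as NADPH could lose more during preparation and appear depleted. Pooled controls made from the same extracts would not expose this, and all six replicates could agree beautifully. Choosing the largest fall might then select the largest redox shift, which is especially misleading for a sensor that may itself respond to redox state.

I can't say that this would happen, but I'm confident the panel could not rule it out, so please don't book on this basis. Measure all four lines with an enzymatic cycling assay for total NADP, using fresh, undried extracts and a standard curve. Spike parallel samples with each form at lysis to check that both are recovered. Then adopt the line with a clear fall in moles per milligram of protein, accepting that none may qualify.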